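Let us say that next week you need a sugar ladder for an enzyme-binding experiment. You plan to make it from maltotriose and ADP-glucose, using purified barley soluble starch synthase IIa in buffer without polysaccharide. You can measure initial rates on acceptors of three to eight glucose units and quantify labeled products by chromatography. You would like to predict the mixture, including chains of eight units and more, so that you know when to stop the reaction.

Your first thought is probably to let each chain gain one glucose, leave the enzyme, and wait its turn again. When does that picture let you down? With barley's granule-bound synthase in solution, short products look distributive, but seven-unit chains then accumulate and a long tail appears that the known rates do not explain. Now look at the name on our tube. It is soluble synthase IIa, and the distributive model suits that enzyme. We can go straight to the ordinary calculation.

First, get your rates. Use coupled ADP detection with 10 mM acceptor and 1 mM ADP-glucose, at pH 8.5 and 37°C. Divide each initial rate by the maltotriose rate, and call the result k(n).

Second, write a balance for the concentration of each length: dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). The first term counts chains arriving from one unit shorter, and the second counts chains moving on. Maltotriose has only the second term. For lengths beyond your measured acceptors, use a range of values around the last measured rate.

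Third, integrate from your starting maltotriose concentration. At each step, add up (n−3)c(n) over all lengths. That sum is the glucose incorporated, and it connects your calculation to the tube. Find the incorporation that gives the ladder closest to the one you want.

Fourth, turn that into a time. You can start with 1 mg/mL enzyme, 5 mM maltotriose and 7.5 mM ADP-glucose, supplying more donor if your target requires it. Sample before adding donor and at intervals afterward. Heat each sample at 95°C for two minutes, label with 2-aminobenzamide, and separate by liquid chromatography. Leave out late samples in which sugars shorter than maltotriose are increasing.

Finally, plot incorporation against time, read off when it reaches your target, and stop your preparative reaction there.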